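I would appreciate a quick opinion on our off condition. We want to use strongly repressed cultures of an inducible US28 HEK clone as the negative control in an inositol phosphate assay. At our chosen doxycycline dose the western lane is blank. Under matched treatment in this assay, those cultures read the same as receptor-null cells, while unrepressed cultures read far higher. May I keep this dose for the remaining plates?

A blank lane arises whenever protein drops below the antibody's detection limit, and US28 can still signal strongly at such levels. That causes trouble when someone infers inactivity from the blot alone.

Your evidence includes the signal itself. The repressed cultures match receptor-null cells under the same treatment, and the unrepressed cultures show that the assay detects US28 activity. The reduction is therefore enough for this readout, and you do not need to replace these cultures with a knockout. Keep the dose and run the remaining plates as planned.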